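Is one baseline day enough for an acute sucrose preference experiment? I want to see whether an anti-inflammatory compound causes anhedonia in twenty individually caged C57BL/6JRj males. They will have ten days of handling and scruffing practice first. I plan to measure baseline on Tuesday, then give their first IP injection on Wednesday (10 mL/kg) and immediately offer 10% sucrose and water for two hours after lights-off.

No, because Wednesday also introduces the needle. An unfamiliar injection, even saline, makes these mice drink more water, so preference drops while sucrose intake hardly changes. Stress is the likely cause, and scruffing practice won't prevent it.

Get three or four stable uninjected sessions, then give vehicle right before each day's session until water on those days is back in that range. Budget about two weeks, continuing until the drug day. Use the last vehicle sessions as baseline and run vehicle controls alongside the compound. Analyze both volumes, and don't call extra water drinking anhedonia.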